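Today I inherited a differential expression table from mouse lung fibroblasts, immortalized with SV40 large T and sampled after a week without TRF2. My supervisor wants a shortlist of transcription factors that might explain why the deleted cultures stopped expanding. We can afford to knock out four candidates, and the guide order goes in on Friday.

My shortlist hinges on whether p53 remains a candidate. It is tempting to cross it off, but large T leaves its gene behind, and with so many telomeres continuously exposed I expect its targets to be induced anyway.

I'll confirm that Trp53 is intact, score the ranked table for the Hallmark p53 set, and see whether Gdf15 and Mdm2 climb with Cdkn1a. If they do, Trp53 gets the first slot. Otherwise I would reconsider. Expression cannot establish what caused the arrest, so the knockout must test that.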